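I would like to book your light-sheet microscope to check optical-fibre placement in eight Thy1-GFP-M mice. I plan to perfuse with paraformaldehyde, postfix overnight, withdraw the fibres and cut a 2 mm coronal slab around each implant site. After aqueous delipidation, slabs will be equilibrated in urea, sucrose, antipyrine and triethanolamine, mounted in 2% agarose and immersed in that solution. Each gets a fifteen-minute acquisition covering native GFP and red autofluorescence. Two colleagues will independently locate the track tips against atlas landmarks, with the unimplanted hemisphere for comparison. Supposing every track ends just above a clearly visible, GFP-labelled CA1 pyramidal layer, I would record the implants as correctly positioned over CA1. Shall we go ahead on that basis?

Clearing changes tissue dimensions, so your slabs may not match the atlas in scale, and fibre tracts may swell differently from grey matter. That would matter if you were reporting stereotaxic coordinates or a gap in micrometres. Your call instead rests on where the tip lies relative to CA1 in the same piece of tissue, and swelling is very unlikely to reverse that order. The unimplanted hemisphere lacks the compression and scarring caused by the fibre, but it remains a suitable anatomical guide.

Loss of fluorescence is another possibility, although aqueous delipidation and this mildly alkaline mounting solution should preserve native GFP reasonably well. Thy1-GFP-M labels neurons sparsely, which could make a layer hard to follow, but autofluorescence supplies the surrounding anatomy. A refractive mismatch between agarose and the immersion solution could blur the image, and continued equilibration could cause slight drift. Fifteen minutes leaves little time for drift at the scale that matters here, and a clearly visible pyramidal layer beneath the tip would show that signal and optics were adequate.

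The track itself deserves the most thought, since you are imaging a cavity after removing the fibre. If it closed up or left the slab, the tip could appear shallower than it was. Fixing overnight with the fibre in place should preserve its shape, however, and a 2 mm slab around the site should contain its end. A fibre that had passed through CA1 would also be expected to leave a break in the layer or an autofluorescent scar below it.

Yes, let us go ahead as planned. If every track ends as you describe, I am confident that the risk of wrongly recording the implants as positioned over CA1 is small.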